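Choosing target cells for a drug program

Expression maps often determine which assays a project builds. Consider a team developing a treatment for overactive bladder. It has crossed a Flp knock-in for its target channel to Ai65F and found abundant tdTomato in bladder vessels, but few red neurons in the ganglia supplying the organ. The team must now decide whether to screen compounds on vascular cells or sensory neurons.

A quick choice of vascular cells could commit the screen to cells lacking the channel. Ai65F can produce tdTomato in bladder, gut and tracheal vessels without Flp, making this signal probable background. Because that evidence comes from one laboratory, first image bladders from reporter-only mice, matching copy number, staining and exposure. Discount any shared labeling, and pursue those vessels only if in situ hybridization detects the transcript. Keep neurons under consideration until unlabeled ones have been assayed, since a cross that reports well elsewhere can miss most expressing cells here.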